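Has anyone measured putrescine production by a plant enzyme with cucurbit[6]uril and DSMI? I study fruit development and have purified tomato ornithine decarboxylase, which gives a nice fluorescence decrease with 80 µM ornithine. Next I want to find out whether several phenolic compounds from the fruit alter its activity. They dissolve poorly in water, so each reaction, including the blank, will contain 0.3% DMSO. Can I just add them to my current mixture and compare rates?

Run the reaction without the reporter, then dilute timed aliquots into it so that DMSO ends up at about 0.005% or below. You need at least 0.3/0.005, or 60-fold, so add 5 µL to 295 µL and read straight away.

The reason is that DMSO displaces DSMI from cucurbit[6]uril, whichever organism supplies the enzyme. Half the fluorescence is gone at around 0.056%, and your mixture would retain only about a sixth. A matched blank suffers the same loss, so real differences in activity become hard to see.

The cutoff rests on little evidence. Check it with a DMSO series, reading each level with and without saturating putrescine.

After dilution you will have at most about 1.3 µM product, so use putrescine standards with matching ornithine and solvent to settle the enzyme amount and incubation time. Confirm that diluted vehicle barely changes either the brightness or the response to a putrescine spike. Also test each phenolic without enzyme, in case it affects the reporter directly. If the product is too dilute, consider fluorogenic derivatisation with DAB.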